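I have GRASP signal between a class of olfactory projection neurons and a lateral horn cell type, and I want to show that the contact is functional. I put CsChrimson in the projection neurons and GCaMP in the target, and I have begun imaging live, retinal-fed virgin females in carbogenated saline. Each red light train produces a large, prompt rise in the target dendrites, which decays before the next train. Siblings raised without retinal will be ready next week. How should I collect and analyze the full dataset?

Carry on in ordinary saline and compare your flies with the siblings raised without retinal. Extra treatment is called for when an anatomically supported target stays silent, since inhibition in the intact brain can conceal its whole response. In that case you would image again after 15 minutes in picrotoxin and CGP54626. Your dendrites already answer every train, so blockers are unnecessary and would add spontaneous activity to clean recordings.

1. Place the imaging plane on the dendrites where you saw GRASP. Give any axonal regions their own analysis, because the compartments can behave differently.

2. Fix one stimulus for every fly. A reasonable choice is four 5 s trains, 20 s apart, made of 10 ms red pulses at 40 Hz.

3. Interleave the control siblings, using identical light and saline. They show whether the light itself affects the target. Flies without the CsChrimson driver are also suitable.

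4. Aim for roughly 10-20 flies in each group. Stay with virgin females, and treat any males or mated females as separate groups.

5. For each trial, compute ΔF/F = (F − F0)/F0, where F0 is the mean fluorescence from 10 s to 0.2 s before the train.

6. Subtract the mean ΔF/F of the final prestimulus second, then integrate from light onset to 1 s after the train ends. Check that the rises are aligned with the light.

7. Average the trials to get one value per fly. Compare groups with a Mann-Whitney test, applying Holm correction if you make several comparisons.

If the rise exceeds that in controls, report a functional excitatory pathway under drug-free conditions. GRASP makes a direct synapse plausible, but these recordings alone cannot exclude an intervening neuron.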